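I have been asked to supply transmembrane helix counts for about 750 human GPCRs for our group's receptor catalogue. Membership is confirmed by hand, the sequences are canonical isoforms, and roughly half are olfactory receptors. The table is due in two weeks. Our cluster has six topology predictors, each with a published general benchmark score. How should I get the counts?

Ordinarily I would fear stray nonmembers, but the manual confirmation takes care of that. What bothers me is choosing a tool for a narrow group by its record on a broad one. An estimate imported from other material makes the new material seem more like the old than it is. Cast gelatin-based gels, for example, greatly overstate the stiffness of the same ink printed into a particle bath, probably because the particles leave pores.

My casting is the benchmark, with its redundant sequences removed. Among hundreds of similar olfactory receptors, one weakness could recur throughout, and I would catalogue errors as unusual architecture. Even profile-based tools scoring about 80% generally can miscount half of human GPCRs.

So published scores cannot choose for me, however familiar the fold. Labs disagree even on whether HMMTOP beats TMHMM, and nobody knows why. I will remove signal peptides, constrain the new N-termini to be non-cytosolic, and score all six tools on well-characterized members of each large subfamily. The catalogue will use curated counts, marked where they are themselves predictions, with an experimentally constrained consensus filling the gaps.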